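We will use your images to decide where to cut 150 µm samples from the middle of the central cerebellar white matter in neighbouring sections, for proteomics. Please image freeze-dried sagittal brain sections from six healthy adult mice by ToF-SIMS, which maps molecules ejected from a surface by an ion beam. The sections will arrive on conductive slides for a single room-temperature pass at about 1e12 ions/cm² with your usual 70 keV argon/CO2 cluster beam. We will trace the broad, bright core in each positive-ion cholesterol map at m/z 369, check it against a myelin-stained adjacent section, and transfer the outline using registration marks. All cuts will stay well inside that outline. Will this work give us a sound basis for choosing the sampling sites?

Cholesterol is abundant in myelin, and m/z 369 is its protonated form after loss of water, so the central cerebellar white matter should be bright. Our main concern is that cholesterol can migrate to the surface of dried tissue at room temperature under vacuum, forming crystals and masking other lipids. That could spoil a concentration measurement or a depth profile. Here, though, movement towards the surface mostly enriches the signal over tissue that was already rich in cholesterol. Sideways spreading could soften the border, but to mislead us it would have to create a broad, bright core over grey matter, which would then disagree with the myelin stain.

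The beam could also alter what it measures. A dose of 1e12 ions/cm² is one impact per 100 nm², so with craters several nanometres across, some overlap is plausible. However, large gas clusters leave little chemical damage, and a single pass removes a very thin layer from a section micrometres thick. Charging and local differences in ion yield could change the brightness, but the slides are conductive, and we need only the shape of a large region with strong contrast.

Then there is the transfer between sections. The white matter narrows into thin branches in the folia, where a small offset could put a 150 µm cut into the granular layer. The central body is several hundred micrometres across and changes gradually between neighbouring sections. A cut in its middle extends only 75 µm to either side, so registration marks and placement well inside the outline should absorb modest distortion. The proteomics samples themselves never see the beam, so imaging cannot alter their proteins.

We can be confident that this work will give a sound basis for choosing the sampling sites. The likely artefacts affect fine edges and absolute intensities, while our choice rests on the interior of a large structure confirmed by an independent stain. We should go ahead as planned.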